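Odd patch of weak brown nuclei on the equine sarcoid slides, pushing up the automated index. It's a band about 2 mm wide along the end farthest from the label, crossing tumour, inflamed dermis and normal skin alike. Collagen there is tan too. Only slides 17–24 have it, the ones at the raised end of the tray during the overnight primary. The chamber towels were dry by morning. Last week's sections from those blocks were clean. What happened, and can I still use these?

Those sections almost certainly dried at one end during the overnight primary. The tilt drained antibody away from the high end, the chamber lost humidity, and antibody dried onto the tissue and bound nonspecifically. A band that ignores tissue boundaries and colours collagen fits that well, and last week's clean sections clear the blocks.

You can probably use them if enough representative tumour lies outside the band. Exclude it with a margin of about 1 mm, extending that wherever collagen is still tan, and rerun the analysis with your usual settings. Don't raise the threshold or subtract background to rescue the band, because you would lose real weak positives as well.

Check the remainder first, since partial drying can alter staining beyond the visible edge. Collagen should be clean, and internal controls, such as basal epidermis if this is a proliferation marker, should match slides from the level part of the tray. Then compare the index in successive strips moving away from the band, within similar tumour. It should level off. Last week's sections give you a further comparison if they were stained for the same marker.

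Recut and restain any case where the background extends throughout, too few cells remain for your usual count, or the band covers a region you need, such as the hotspot or the dermoepidermal junction. With only eight slides and good blocks, I would restain them all if these are final study numbers, including one unaffected case to link the runs. Stripping the existing slides won't help, as DAB doesn't readily come off.

For the next run, check the tray with a spirit level where it will actually sit overnight. Put a shallow layer of water beneath the rack, seal the lid and incubate at 4 °C. Use a hydrophobic barrier and enough antibody to cover the section generously, usually 200 to 300 µl for a large one, and confirm each slide is still wet before washing.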